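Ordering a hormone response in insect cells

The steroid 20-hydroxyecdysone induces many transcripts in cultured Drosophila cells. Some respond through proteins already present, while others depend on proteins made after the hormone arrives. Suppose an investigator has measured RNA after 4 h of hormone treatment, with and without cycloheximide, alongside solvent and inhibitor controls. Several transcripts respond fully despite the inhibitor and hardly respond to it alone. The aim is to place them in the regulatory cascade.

Placement requires a measurement near the start of each transcript's response. Abundance at 4 h reflects hours of synthesis and decay, and an early deficit may have vanished by then. Cycloheximide prevents the production of repressors that would normally end a response, and it can stimulate stress signalling. RNA may therefore start slowly yet reach the normal level. A small effect of the inhibitor alone is no safeguard, since that control has no hormone response to prolong.

First, establish onset with hormone alone, sampling at 0.5, 1, 2 and 4 h. Speed is not itself a classification, because the two classes overlap in timing.

Next, measure solvent (U), hormone (S), inhibitor (C) and combined (B) cultures at onset and at least once afterwards. A starting dose is 20 μM cycloheximide, given 10 minutes before hormone. Verify that it blocks translation in these cells, and keep exposure equal in B and C.

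For every time with significant induction, use linear abundances to obtain:

Fractional inhibition = 1 − (B − U)/(S − U)

Compare this with 1 − (B − C)/(S − U), which subtracts an additive inhibitor effect, and note assignments that differ.

A transcript is immediate early when inhibition is under 20%, or negative, from its first rise onward. An early loss of 20–80% makes it probable second phase even if it recovers, suggesting that new protein is needed for the full response. A loss above 80%, with no effect of inhibitor alone, makes it clear second phase. Until onset has been examined, the transcripts in this example are simply resistant at 4 h, with their class unresolved.

These boundaries are conventional. The evidence for late recovery comes from mammalian heart cells under one stimulus, and its mechanism is inferred. To learn whether it occurs in insect cells, plot all four treatments over time and look for B trailing S before joining it.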